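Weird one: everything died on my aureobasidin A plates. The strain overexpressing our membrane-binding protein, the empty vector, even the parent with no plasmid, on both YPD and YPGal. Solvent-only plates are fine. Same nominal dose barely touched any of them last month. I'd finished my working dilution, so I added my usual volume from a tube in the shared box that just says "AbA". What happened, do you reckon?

Most likely that tube was concentrated stock, and you added the volume meant for your working dilution. Aureobasidin A stocks are often 0.5 to 5 mg/ml, while yeast can be inhibited at around 0.1 to 0.5 µg/ml, so a large overdose is easy. The dead parent on both sugars and healthy solvent controls clear your protein, induction and solvent.

1. Ask who owns the tube and what its concentration is, then calculate what you actually added. That may settle it today.
2. Make a stock of known concentration in ethanol or methanol, and add it to agar cooled to about 55°C. Spot the parent on 0, 0.025, 0.05, 0.1, 0.2 and 0.5 µg/ml, including last month's nominal dose too.
3. Alongside, test your usual volume of the shared tube diluted 10, 100 and 1,000 times. After two or three days at 30°C, matching the growth cutoffs gives its rough strength.

If the known stock also kills at last month's dose, your old working dilution was probably weak or degraded, and that result needs repeating.

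Spot the overexpressor and empty vector on the same series, on both YPD and YPGal, and the troubleshooting doubles as your experiment. Use only the known stock for data you intend to keep.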